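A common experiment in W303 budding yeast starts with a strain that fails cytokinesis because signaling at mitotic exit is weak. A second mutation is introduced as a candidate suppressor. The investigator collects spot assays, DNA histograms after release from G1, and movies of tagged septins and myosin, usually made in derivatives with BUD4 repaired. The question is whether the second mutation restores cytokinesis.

The design follows from what produces each signal. Septins leave the division site, myosin constricts, a septum forms and the cells separate. Movies report the first two events. A returning 1C peak requires them all, because joined cells count as one particle and reach 4C on replicating. Colonies require only proliferation over days. Thus neither movies nor colonies establish timely division.

Next consider which cells supply the signals. W303 has truncated Bud4, and repair stabilizes split septin rings. However, repair can also leave a suppressor able to restore constriction but unable to restore division. Using repaired cells throughout may therefore understate suppression. Pairing their movies with unrepaired histograms may suggest a complete rescue that the filmed cells never achieved.

It follows that BUD4 must be varied. Cross defect present or absent with suppressor present or absent and BUD4 repaired or native, giving 2 × 2 × 2 = 8 strains. Within each allele, confirm the defect and score clearance, constriction, division and growth separately. Then compare alleles. The mechanism is unknown, so repeat this for every suppressor.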